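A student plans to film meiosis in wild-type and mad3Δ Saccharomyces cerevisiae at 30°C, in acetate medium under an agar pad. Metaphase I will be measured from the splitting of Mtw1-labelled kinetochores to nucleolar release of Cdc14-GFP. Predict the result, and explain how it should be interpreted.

A proxy is being carried into a mutant, which misleads if it also reports some other state there. The protein MPP8, for instance, can falsely indicate the silencing complex HUSH because it also binds chromosomes without it.

For that to distort this measurement, release would have to come adrift from anaphase. It does in mad2Δ and mad1Δ, where it often precedes splitting. Those strains need scoring by bulk Rec8 loss, with their delayed metaphase entry timed separately.

This deletion, however, is mad3Δ, in which release reliably follows splitting and remains a reasonable anaphase I marker. The student should proceed as planned, subtract splitting time from release time for each cell, and compare genotypes. Expect a shorter interval in mad3Δ, reflecting a real shortening of metaphase I.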